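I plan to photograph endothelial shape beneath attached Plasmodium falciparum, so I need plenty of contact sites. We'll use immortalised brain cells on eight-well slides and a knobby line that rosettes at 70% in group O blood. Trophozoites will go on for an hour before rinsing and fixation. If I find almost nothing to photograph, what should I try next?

Each contact you want requires a surface that may already be engaged elsewhere. When binding sites are enclosed, even plentiful ones give little signal. Bacteriologists meet this when an exported mutant protein fails to stain on intact cells, probably because its changed shape conceals the antibody's sites.

In your wells, the enclosure would be the rosette. It probably holds the infected cell away from the endothelium, and you could abandon a perfectly usable line. Magnetic enrichment is tempting, but purified mature cells form large aggregates that fail to bind.

Try seeding rings, which can settle before they become sticky. Leave them unpurified, at 5% parasitaemia and 1% haematocrit in heparin-free endothelial medium, and give each well 500 µL overnight. Success differs among labs, so pilot this beside your short incubation before booking microscope time.

Once pigment appears, protect the delicate attachments by letting gravity do the washing. Support the slide upside down in warm, bicarbonate-free RPMI for 30 minutes, then fix in 2% glutaraldehyde for an hour. Search widely, looking for clusters on occasional endothelial cells.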